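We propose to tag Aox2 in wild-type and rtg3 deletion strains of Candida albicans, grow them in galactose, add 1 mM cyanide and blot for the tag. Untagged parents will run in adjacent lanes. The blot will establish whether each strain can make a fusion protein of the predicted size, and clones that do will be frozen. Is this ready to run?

Review. Antibody cross-reactivity is the obvious concern, but the untagged lanes cover it.

Pairing cyanide with this deletion did make me pause, since an output with two sources can conceal the loss of one. Cargo still leaves the Golgi when a sorting factor is disabled, for example, because tubules carry it away. Likewise, cyanide induces AOX2 largely through Zcf2, apparently apart from respiratory blockade, hiding Rtg3's importance. Anyone interpreting the retained response would need selective inhibitors and a target deletion.

That error, however, requires an inference about which regulator did the work, and you are asking only whether the fusion can be made at the right size. Zcf2 may well drive most of your band, but the protein is the same whichever regulator calls for it. Run the blot with cyanide as written, and freeze the clones showing the predicted band.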